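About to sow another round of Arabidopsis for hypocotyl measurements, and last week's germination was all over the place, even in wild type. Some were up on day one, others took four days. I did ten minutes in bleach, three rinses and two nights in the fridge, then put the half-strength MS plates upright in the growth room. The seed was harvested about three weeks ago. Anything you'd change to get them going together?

Your seed is probably still partly dormant, as three weeks after harvest is quite fresh. Stratify the sown plates for four to five days at 4 °C in the dark. If you have seed that's a few months old, use that, keeping the genotypes matched for age.

Ten minutes in bleach is usually fine, provided it's diluted to about 1 to 2% hypochlorite, but increase to five rinses. For dark-grown hypocotyls, give about six hours of light after the cold before wrapping the plates.

Sow extra, mark when each radicle emerges, and compare seedlings that germinated together. If the spread persists, store the seed dry at room temperature for another month. Avoid using gibberellin to hurry them, because it changes hypocotyl length.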